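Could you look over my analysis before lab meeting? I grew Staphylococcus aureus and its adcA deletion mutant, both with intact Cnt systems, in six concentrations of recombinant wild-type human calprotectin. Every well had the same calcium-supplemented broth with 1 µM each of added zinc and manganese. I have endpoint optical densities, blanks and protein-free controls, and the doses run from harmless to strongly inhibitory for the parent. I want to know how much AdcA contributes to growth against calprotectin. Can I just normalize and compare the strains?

Yes, go ahead. This comparison can mislead when a zinc-only variant stands in for calprotectin, because the metals it leaves free appear to hinder zinc uptake through Cnt and exaggerate the need for AdcA. You used wild-type protein, so your cells faced the metal environment you are asking about.

Subtract the blanks, then divide each strain's optical density with protein by its density without protein to get R. Report 1 − R(mutant)/R(parent) at each dose. That is AdcA's contribution under your conditions, and it needs no correction.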